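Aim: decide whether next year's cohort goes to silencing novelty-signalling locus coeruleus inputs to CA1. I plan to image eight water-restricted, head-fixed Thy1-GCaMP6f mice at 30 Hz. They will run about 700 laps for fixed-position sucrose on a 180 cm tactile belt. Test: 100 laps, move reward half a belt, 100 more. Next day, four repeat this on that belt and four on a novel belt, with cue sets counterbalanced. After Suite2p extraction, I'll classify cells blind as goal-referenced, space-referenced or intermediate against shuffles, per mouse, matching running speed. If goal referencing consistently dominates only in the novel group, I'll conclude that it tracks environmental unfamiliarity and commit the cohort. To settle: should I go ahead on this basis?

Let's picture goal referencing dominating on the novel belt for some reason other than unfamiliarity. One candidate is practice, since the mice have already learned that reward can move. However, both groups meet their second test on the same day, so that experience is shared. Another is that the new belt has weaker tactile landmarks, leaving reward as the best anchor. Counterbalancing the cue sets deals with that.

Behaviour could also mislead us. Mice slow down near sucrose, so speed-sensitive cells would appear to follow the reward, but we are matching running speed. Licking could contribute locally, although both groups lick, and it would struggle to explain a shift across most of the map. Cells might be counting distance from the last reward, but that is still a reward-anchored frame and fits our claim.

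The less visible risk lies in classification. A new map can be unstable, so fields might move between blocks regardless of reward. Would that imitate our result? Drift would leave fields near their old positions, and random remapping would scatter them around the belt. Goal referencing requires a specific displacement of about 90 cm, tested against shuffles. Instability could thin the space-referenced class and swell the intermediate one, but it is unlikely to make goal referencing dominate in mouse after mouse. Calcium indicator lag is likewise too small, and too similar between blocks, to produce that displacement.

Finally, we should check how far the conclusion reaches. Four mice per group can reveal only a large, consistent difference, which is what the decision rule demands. But would even a large difference have to be about unfamiliarity? The novel belt is also the second environment in which these mice have met the same task, whereas the controls only ever know one. Finding that the cues change while the reward routine holds could favour a reward-anchored map that outlasts any novelty. Counterbalancing changes which cues come second, but the novel belt is second for every mouse that sees it. Labs differ in how much goal bias a second environment brings, so this is a risk to test on our own rig.

The two explanations part company with training. A bias due to unfamiliarity should fade as the belt becomes familiar, while one due to history can remain.

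I would not commit the cohort yet. We should give the novel group about 700 fixed-reward laps on the second belt and repeat the test, with the controls trained and retested in parallel on the first. Recovery towards the first-belt baseline would support novelty and justify silencing. Persistence would point to history, and we should then hold the cohort back.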